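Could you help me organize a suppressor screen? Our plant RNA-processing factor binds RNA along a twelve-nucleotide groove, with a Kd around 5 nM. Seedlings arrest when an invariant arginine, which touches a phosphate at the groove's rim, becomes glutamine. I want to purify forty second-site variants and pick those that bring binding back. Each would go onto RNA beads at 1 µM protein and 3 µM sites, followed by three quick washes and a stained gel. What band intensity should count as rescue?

Hold off on a cutoff, because your starting mutant may already look rescued. Most of its groove is intact, and seedling arrest says little about retention on beads.

1. Estimate your screening window. For protein P and sites R, set S = P + R + Kd. The bound fraction is [S − sqrt(S² − 4PR)]/(2P). Wild type is over 99% bound, and a mutant at 50 nM is about 98% bound, leaving almost nothing to restore.

2. Pilot just those two proteins, normalizing to input. Labs have had mixed outcomes with rim substitutions, so you need your own comparison.

3. Measure association and dissociation by biolayer interferometry. Without rebinding, survival through washes lasting t is exp(−koff × t). Longer washes will help only if the dissociation rates differ.

4. If affinity is reduced, screen by gel shift with trace RNA and protein near the wild-type Kd. Put your cutoff between the two controls.

5. If affinity barely changes, examine protein partners before purifying forty variants. That exposed arginine may have another job.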